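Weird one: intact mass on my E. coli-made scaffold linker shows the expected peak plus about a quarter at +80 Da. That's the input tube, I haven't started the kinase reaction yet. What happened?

Most likely a quarter of your protein was phosphorylated in E. coli. That is especially likely if the construct includes a kinase domain or was coexpressed with a kinase, but host kinases do occasionally modify recombinant proteins too. The other serious candidates are a trace of kinase picked up from a shared column or tube, which would also need ATP, and an artefact of the measurement. Sulfate and phosphate adducts usually add 98 Da, though they can show up at 80 after losing water. Check the exact difference too, since a β-mercaptoethanol adduct on cysteine adds 76 Da and disappears with TCEP.

The quickest test is to treat about 10 to 20 µg with lambda phosphatase and 1 mM MnCl2 for 30 to 60 minutes at 30 °C, in a buffer free of phosphate and EDTA. Rerun the intact mass beside a mock-treated aliquot, after a blank injection to exclude carryover from an earlier phosphorylated sample. If the peak disappears only with phosphatase, it is phosphate. If it persists, desalt thoroughly by reversed phase and look at the raw charge states, since an adduct should shrink and a deconvolution artefact won't have its own series. A peak that survives all that needs a digest and MS/MS.

If it is phosphate, the prep is easily rescued. Treat the whole batch with lambda phosphatase, remove the enzyme by recapturing your tag or by ion exchange or size exclusion, and confirm a single mass. Removal matters because leftover phosphatase will work against your kinase. Anion exchange with a shallow gradient may also separate the two forms directly, and coexpressing lambda phosphatase usually prevents the problem in future preps.

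I'd clean it up before any kinetics or binding comparison, since your unphosphorylated control is currently a mixture and an existing phosphate could prime further sites. For a rough check that the kinase works, go ahead and compare against this spectrum as time zero.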